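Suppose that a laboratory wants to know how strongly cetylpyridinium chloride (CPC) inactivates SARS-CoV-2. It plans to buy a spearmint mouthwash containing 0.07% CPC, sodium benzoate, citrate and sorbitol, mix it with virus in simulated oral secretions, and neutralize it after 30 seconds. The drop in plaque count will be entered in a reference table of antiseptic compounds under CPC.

A table of compounds needs a measurement of the compound itself. Benzoate weakens CPC against SARS-CoV-2 in vitro. Under these conditions, expect more than 5 log10 reduction from 0.07% CPC alone, whereas a rinse containing benzoate can give only about 3. That is at least a hundredfold difference in surviving virus, although benzoate's share of the gap is unsettled.

Prepare 0.07% CPC by itself. Then prepare the same solution with each suspect excipient added separately at its product concentration, beginning with benzoate. Run these beside the mouthwash, holding pH, soil load and contact time equal. For each, calculate:

Log reduction = log10(control titer ÷ treated titer).

The plain solution gives the potency of CPC, and any addition that lowers its reduction identifies an antagonist. If no virus is detectable either with or without an excipient, dilute both solutions or shorten both exposures before clearing that ingredient.

Enter the value for the plain solution under CPC, and list the mouthwash separately as a formulation.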